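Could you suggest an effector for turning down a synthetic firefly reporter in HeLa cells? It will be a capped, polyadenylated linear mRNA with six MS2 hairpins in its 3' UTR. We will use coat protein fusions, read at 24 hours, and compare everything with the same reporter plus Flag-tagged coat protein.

You might fear that the hairpins themselves alter expression, but your baseline contains them too.

Picking a tethered protein by its substrate can mislead, because repression probably also comes from recruited partners. The costly error arises when a target lacks that substrate and good candidates get rejected. On synthetic circles, CNOT7 and DCP1A can cut output by over 90% with no tail or cap available, while the circle-decay factor YTHDF2 gives around 40% on plasmid-derived circles.

Your reporter has a poly(A) tail, however, and bringing a deadenylase to such a message is a textbook way to repress it. Here substrate and measured activity agree. Fuse CNOT7 to the coat protein, cotransfect a hairpin-free Renilla mRNA, and compare the firefly/Renilla ratio with your Flag baseline as usual.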